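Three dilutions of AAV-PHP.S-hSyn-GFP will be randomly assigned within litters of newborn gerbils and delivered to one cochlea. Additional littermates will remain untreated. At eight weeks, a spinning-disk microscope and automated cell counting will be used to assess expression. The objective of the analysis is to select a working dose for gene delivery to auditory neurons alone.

Dose selection will include inner hair cell counts, because hSyn can leave most of these cells labelled and thin axial sections undersample them. Each turn will contribute one cleared 220 µm section, cut perpendicular to the modiolus to include the hair cell row and its neurons. Software will identify both populations by calretinin, parvalbumin and position, flagging hair cells whose GFP exceeds non-neural background's mean plus two standard deviations. We will weigh positive neuron density against the labelled hair cell fraction. Dilution may improve selectivity, but the evidence is indirect.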